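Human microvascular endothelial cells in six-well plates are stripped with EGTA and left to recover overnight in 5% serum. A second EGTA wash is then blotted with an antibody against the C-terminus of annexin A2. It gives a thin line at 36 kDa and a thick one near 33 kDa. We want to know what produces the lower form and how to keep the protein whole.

Suppose plasmin cuts at rate p and a chymotrypsin-like activity, probably from serum, at rate c, which may be larger. In a simple model, the intact fraction after exposure time t is exp[−(p + c)t]. The inferred sites lie five residues apart, roughly 0.5 kDa, so both products share a band. Removing p leaves exp(−ct), and removing c leaves exp(−pt). Full protection requires removing both. Therefore, include 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin throughout recovery. The evidence comes from one line, so check against untreated and single-inhibitor wells.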